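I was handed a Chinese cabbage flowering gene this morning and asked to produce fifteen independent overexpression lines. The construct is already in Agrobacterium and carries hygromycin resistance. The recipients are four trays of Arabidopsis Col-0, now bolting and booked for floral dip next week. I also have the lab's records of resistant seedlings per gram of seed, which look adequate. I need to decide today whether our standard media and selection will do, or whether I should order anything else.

Seeing cabbage and Agrobacterium together makes me think about shoot loss. If I were inoculating cut cabbage petioles, I would expect infection to cost something like half the regeneration. I would sow the donors on 50 µM tenoxicam, leave it out of later media, and set the NAA level using infected explants.

But my recipients are flowering Arabidopsis plants. Floral dip delivers the DNA to the ovules, and the transformants develop as ordinary seeds. Nothing has to regenerate from a cut surface, so I have no shoot induction to protect and no auxin level to tune. Hygromycin's effect on regeneration is irrelevant for the same reason.

I will follow our normal procedure. I will dip the inflorescences in bacteria suspended in 5% sucrose with 0.02% Silwet L-77, cover the plants overnight and let the seed ripen. Then I will sow sterilised seed on our hygromycin plates beside a wild-type control, pot up about twenty resistant seedlings and confirm them by PCR. There is nothing extra to order.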